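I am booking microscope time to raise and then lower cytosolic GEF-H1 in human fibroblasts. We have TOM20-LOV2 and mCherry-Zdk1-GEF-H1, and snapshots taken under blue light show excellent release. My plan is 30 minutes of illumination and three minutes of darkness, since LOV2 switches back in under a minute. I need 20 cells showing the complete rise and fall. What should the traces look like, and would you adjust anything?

Expect a good rise followed by a partial fall, or hardly any fall. Recapture needs accessible anchors as well as reverted LOV2, and your plain anchor tends to aggregate.

Rebuild it with moxBFP, flanked by coiled-coil linkers, between TOM20 and LOV2. Then book time for at least 40 cells, because roughly half may still fail to recover. This guidance rests on one cargo in one cell line, so pilot the full schedule in your fibroblasts.

Start with about 3 µW near 427 nm for 30 minutes, calibrating the power against release. Reduce it in three steps over 10 minutes, then allow 33 minutes of darkness. Image moxBFP last, since exciting it activates LOV2.

In epifluorescence, take the minimum intensity in a region clear of the nucleus and dense mitochondria, and correct for bleaching. From each cell's baseline, lit and final values, calculate R = (F_lit − F_end)/(F_lit − F_base). Complete recovery gives 1. Confirm mitochondrial return, inspect for aggregates and report your exclusions. A pooled average would make mixed successes and failures resemble uniform partial recovery.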